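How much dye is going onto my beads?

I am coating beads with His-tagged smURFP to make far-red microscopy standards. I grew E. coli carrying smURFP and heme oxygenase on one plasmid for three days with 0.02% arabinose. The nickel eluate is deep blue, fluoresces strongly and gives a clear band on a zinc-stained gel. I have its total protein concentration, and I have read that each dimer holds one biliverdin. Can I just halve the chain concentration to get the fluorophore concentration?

Halving could overstate your fluorophore two- to threefold. Loading depends heavily on expression level, and at your arabinose concentration I would expect only about a fifth of the chains to carry biliverdin. The cells probably make protein faster than they can make pigment, even with the oxygenase and three days to work. Nor is one per dimer a ceiling, since both sites can fill. Your fluorescence and gel show that some pigment is attached, but neither counts empty chains.

Here is what I would do.

1. Grow a culture at 0.002% arabinose beside your usual one, and purify both. This change matters most, because gentler induction should leave the large majority of chains loaded.
2. Run each preparation by denaturing intact-protein LC-MS. Find the empty (apo) chain and the loaded (holo) chain, about 583 Da heavier. Sum spectra across the elution of both before deconvoluting.
3. Calculate f = holo/(apo + holo) from the intensities, which assumes similar ionization. Your fluorophore concentration is f times the chain concentration, and a dimer averages 2f chromophores.
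4. Pick a preparation by f as well as yield.
5. For nearly full loading, shake the weakly induced protein at 40 µM with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel resin to remove serum and free pigment.
6. Repeat the LC-MS before coating. The apo peak should have shrunk, and chromophore absorbance per unit of total protein should have risen.

These expectations rest on limited evidence, so measure every batch. It is not established that step 5 will saturate a poorly loaded stock, so check the spectrum if you try it on your present tube. Avoid substituting monomeric smURFP, because extra pigment may not help a variant that cannot attach it.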